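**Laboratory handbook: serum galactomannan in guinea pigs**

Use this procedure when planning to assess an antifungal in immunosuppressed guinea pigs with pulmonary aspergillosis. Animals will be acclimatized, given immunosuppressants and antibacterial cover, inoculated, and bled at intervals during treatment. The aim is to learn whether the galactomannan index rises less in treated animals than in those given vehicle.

Do not leave every assay until the end. Among catheterized rabbits given cytosine arabinoside, methylprednisolone and antibiotics, some have an index above 3 before inoculation that stays flat, making their response unreadable. Losses can approach a third, though that figure rests on anecdote. Whether guinea pigs are affected is unknown, and these steps will show whether yours are.

1. **Test each animal on arrival, and repeat positives during acclimatization.** The rabbit readings are probably false positives of unidentified origin, and animals might bring the signal with them.
2. **Test again after preparation.** Antibiotics, fluids or dietary galactomannan crossing the gut might create a signal that the first test would miss.
3. **Read the results before allocation and inoculation.** This step matters most, because you can still change which animals enter. Disqualify any above 3, and retest weaker positives, since the best cutoff has not been determined.
4. **For persistent positives from arrival, try screened reserves and check the supplier and feed.** Replacement uses extra animals and has not been shown to prevent data loss.
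5. **For animals that turn positive after preparation, test the drugs and fluids and review the feed.** Do this before preparing replacements, which could turn positive too.
6. **If a high baseline is discovered after inoculation, exclude that animal's galactomannan data and keep any pharmacokinetic data.** Never subtract the baseline, because a flat trace would then suggest complete suppression. Use only pre-inoculation values to decide, and report exclusions by group.
7. **Before fitting a response curve, confirm that galactomannan rises in the retained controls and that each group has enough animals.** Exclusions may have weakened the comparison.
8. **If the whole batch is negative at both stages, hold only a few reserves next time, but keep testing.** One negative batch cannot vouch for another.

Inoculate only animals with a confirmed negative baseline, and assay their later sera together at the end.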